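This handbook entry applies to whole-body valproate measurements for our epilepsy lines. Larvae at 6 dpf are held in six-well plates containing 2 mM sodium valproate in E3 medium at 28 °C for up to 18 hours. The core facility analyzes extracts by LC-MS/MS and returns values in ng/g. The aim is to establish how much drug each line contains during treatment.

1. **Collect at 5 and 30 min and at 1, 3, 8 and 18 h.** Uptake and clearance can shift, so the longest treatment may not give the highest level. Expect about a tripling from 5 min to 1 h, then a loss of about two thirds by 18 h. Experience elsewhere is mixed, so confirm this for each line.
2. **Pool six or more larvae per sample on each of three days.** Pooling raises the signal, and repetition separates trends from daily variation.
3. **Rinse for 15 seconds in 1% bovine serum albumin, and include dipped-and-rinsed controls.** Adhering bath equal to 1% of larval volume can match the true signal.
4. **Request matrix standards equivalent to 2–200 µM in tissue.** Larvae will probably contain only 1–3% of the bath concentration, with overnight samples near the bottom.
5. **Divide ng/g by 144.2 and plot before fitting.** This gives µM valproic acid at 1 g/mL. Forcing a plateau would conceal any fall.
6. **Follow up a fall with bath, pH, health and metabolite checks.** Bath changes or toxicity could be mistaken for metabolism.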